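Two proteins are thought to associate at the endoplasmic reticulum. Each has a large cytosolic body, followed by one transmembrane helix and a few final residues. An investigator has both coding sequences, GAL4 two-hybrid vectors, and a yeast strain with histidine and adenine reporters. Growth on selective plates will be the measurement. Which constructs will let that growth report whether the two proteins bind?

Growth requires both that the fusions associate and that some complexes reach the reporter genes. Cloning only the cytosolic bodies favors nuclear access, but can destroy association if the anchor region supplies the contact or aligns the partners. A blank plate then says nothing about the native proteins.

Keeping the anchor preserves that region without necessarily preventing reporter activation. Anchored fusions can give selective signals, although their route is unknown. The design follows from this.

1. Clone each complete protein through its native stop codon as both bait and prey, placing GAL4 domains N-terminally to leave the tail free. These are the primary constructs.
2. Make four counterparts ending just before the helix, and verify expression.
3. Test intact, singly truncated and doubly truncated pairs in both orientations on both selections.
4. Include empty vectors and an unrelated tail-anchored ER protein, since helices can associate nonspecifically.

With clean controls, growth confined to intact pairs shows anchor dependence, though not direct helix contact. Supporting evidence is narrow, so confirm positives by co-localization and reciprocal co-immunoprecipitation.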